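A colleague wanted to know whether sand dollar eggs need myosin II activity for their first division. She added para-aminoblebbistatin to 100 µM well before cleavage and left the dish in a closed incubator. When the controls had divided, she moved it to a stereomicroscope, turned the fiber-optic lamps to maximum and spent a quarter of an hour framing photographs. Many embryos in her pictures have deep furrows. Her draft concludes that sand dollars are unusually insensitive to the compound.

The photography may have produced those furrows. In purple sea urchin embryos, 5–7 minutes of intense white fiber-optic light can undo this same dose while the drug is still in the dish, despite its reputation for photostability. Constriction begins promptly and can run to completion. Her session lasted at least twice that long, so the pictures cannot establish insensitivity.

She should repeat the treatment, vortexing the seawater rapidly as she adds the stock, and split the embryos between two foil-covered dishes. Once solvent controls cleave, she should give one dish her original lighting and leave the other covered, checking that their temperatures stay matched. She should then fix both under dim light and tally furrowed and fully divided embryos separately.

If only the lit embryos cleave, the drug worked and the viewing released them. If the covered ones also cleave, a dose series in darkness is the next step. The evidence for release is qualitative and limited to one urchin species, so she needs this check before claiming either explanation for sand dollars.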